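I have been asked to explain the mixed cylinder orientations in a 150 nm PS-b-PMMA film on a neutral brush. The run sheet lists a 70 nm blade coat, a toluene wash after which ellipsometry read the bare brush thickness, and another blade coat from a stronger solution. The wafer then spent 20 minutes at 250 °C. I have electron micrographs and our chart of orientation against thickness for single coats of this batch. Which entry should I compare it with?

Two coats would matter if the first were still there. Each layer can apparently microphase-separate before the boundary heals, selecting an orientation that survives a long anneal. I would then have to think about how each thin layer orders and how they join.

Here, though, the wash took the wafer back to the brush. All 150 nm came from the last pass, so there is no buried boundary between coats. I will use the chart's 150 nm entry at matching annealing conditions and compare my micrographs with it as usual.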